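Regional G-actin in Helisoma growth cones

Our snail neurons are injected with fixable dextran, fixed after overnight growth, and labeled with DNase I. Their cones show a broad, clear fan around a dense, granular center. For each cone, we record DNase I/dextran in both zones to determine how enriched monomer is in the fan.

That granular center contains mitochondria, which exclude dextran and, like pointed ends, bind DNase I. Fan enrichment is therefore probably understated, though evidence is sparse.

1. Treat live sister neurons for 3–5 minutes with 1% Triton X-100 in osmolarity-matched stabilizing buffer containing phalloidin and taxol (10 µM each), so monomer escapes while filaments remain.
2. Rinse, fix, and match staining, imaging, and background subtraction to keep groups comparable.
3. Divide extracted by fixed-first mean DNase I in each zone, omitting dextran because it washes out.
4. Report both fractions, since a higher central one supports underestimation and the reverse questions the enrichment.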